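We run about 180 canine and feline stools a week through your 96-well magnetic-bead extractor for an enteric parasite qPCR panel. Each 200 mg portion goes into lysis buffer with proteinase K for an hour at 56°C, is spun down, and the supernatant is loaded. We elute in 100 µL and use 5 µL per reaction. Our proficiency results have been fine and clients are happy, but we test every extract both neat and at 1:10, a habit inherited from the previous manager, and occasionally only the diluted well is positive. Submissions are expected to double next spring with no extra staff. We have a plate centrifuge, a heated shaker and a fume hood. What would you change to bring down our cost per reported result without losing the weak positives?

I'd replace the paired wells with one neat well containing an internal control, which nearly halves your PCR reagents. Deal with inhibition first, though, because it explains your dilution-only positives. Running only 1:10 would cost about 3.3 cycles and lose weak ones.

Spike an exogenous control into the lysis buffer to give a Ct near 30, and read it in a spare channel. Use an inhibitor-tolerant master mix, or try BSA at 0.4 µg/µL. Repeat at 1:10 only when the control fails or runs over 2 to 3 cycles late against the same run's blank, and re-extract if that doesn't rescue it.

If more than about 10% need repeating, add 2% PVPP to the lysis step, where your existing spin will remove it, or try 100 mg of stool. Lysing in sealed deep-well plates and transferring by multichannel will also save labor.

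If feline extracts stay inhibited, wash out lipids before lysis. In the hood, vortex 100 mg with 1 mL of 2:1 chloroform:methanol in resistant tubes, spin, discard both liquid phases as halogenated waste and dry all solids at 40°C. DNA mostly stays with the solids, but check that known positives amplify no later. This adds labor and is unproven for canine or frozen stool.

Before switching, keep both wells for two or three weeks and include stored weak and dilution-only positives. Every dilution-only positive should now amplify neat or be flagged by the control. Keep paired wells for any specimen type that slips through.

Finally, proteinase K alone opens oocysts and Trichuris eggs poorly. Try a freeze-thaw and 10 minutes at 95°C before adding the enzyme, and compare with bead beating if you can borrow a plate homogenizer.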